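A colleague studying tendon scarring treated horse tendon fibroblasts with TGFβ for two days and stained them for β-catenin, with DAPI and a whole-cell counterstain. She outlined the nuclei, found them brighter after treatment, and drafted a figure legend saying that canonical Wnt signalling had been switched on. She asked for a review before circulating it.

A nucleus brightens whenever β-catenin builds up across the whole cell, which TGFβ can cause without activating Wnt transcription. She should therefore subtract each compartment's secondary-only background, then divide nuclear by cytoplasmic mean intensity, cell by cell. A true activator, such as APC knockdown, should lift this ratio. If hers is level or lower than vehicle while both compartments brighten, the legend should read "accumulation without nuclear enrichment". Findings vary between laboratories and may not extend to horse cells, so she should check with a positive control and AXIN2 expression.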